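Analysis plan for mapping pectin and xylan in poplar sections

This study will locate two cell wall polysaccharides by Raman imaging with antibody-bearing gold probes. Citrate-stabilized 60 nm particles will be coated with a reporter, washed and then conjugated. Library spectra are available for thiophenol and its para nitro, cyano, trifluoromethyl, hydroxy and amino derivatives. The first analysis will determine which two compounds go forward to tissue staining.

Candidates will be ordered by Hammett σp before spectra are considered: nitro (0.78), cyano (0.66), trifluoromethyl (0.54), unsubstituted (0), hydroxy (−0.37) and amino (−0.66). Those below about −0.2 will be excluded. Selection by peak spacing or hydrophilicity would overlook the surface charge lost when thiols displace citrate. Electron-withdrawing groups retain more of it, while polar donors can precipitate the probes.

The two highest-ranked compounds with resolvable bands will advance. These are expected to be nitro (1336 cm⁻¹) and cyano (2225 cm⁻¹). Trifluoromethyl will be the reserve, subject to an overlap check on individual probes.

Because σp is only a guide with limited supporting data, every fresh batch will be assessed after centrifugation and resuspension in 2 mM borate. Acceptance will require a red colour, no black sediment, and absorbance near 539 nm matching identically processed uncoated particles. Zeta potentials nearest the uncoated value, approximately −50 mV, will be preferred. Neither sizing nor electron microscopy will decide acceptance, since settled material escapes the former and drying distorts the latter.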